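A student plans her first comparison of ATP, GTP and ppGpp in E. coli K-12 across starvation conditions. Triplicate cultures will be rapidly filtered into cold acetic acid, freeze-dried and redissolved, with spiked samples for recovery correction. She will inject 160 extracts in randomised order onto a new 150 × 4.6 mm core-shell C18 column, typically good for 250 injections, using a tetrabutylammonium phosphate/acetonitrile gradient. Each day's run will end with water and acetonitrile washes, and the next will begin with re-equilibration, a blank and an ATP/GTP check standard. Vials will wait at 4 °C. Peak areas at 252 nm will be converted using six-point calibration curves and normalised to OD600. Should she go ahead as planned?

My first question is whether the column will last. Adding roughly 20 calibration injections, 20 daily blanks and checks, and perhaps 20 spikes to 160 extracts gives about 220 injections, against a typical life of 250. The total fits, but it assumes that the column lasts equally long for all three compounds, and her daily standard tests only two. Could ppGpp fail first? It carries the most phosphate and should be especially sensitive to metal ions collecting on the column, which water and acetonitrile would do little to remove. That gives me a possible weakness, but no timescale.

The rest is a finding from limited experimental work on ion-pair C18 with bacterial extracts and cannot be calculated. After just a few dozen injections, ppGpp can separate into overlapping sharp and flat components while ATP and GTP remain acceptable. EDTA restores the peak, so accumulated metals are the probable, though unconfirmed, cause. She could therefore underestimate ppGpp in most of her extracts while passing every daily check, however good her harvesting is.

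I would not run it unchanged. She should confirm pH 8 tolerance and schedule a 50 mM EDTA wash at pH 8.0 about every 20–25 injections, bracketed by 5% acetonitrile rinses and followed by reloading the tetrabutylammonium. She should also track a ppGpp standard every ten injections and wash more often if it deforms.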